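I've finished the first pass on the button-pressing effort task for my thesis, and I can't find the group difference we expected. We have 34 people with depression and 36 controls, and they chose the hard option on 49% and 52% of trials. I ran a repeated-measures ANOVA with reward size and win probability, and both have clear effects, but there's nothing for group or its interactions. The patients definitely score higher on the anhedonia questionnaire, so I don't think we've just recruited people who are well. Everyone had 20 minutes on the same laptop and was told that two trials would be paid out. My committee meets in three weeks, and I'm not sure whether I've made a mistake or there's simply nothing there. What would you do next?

Nothing here suggests a mistake. This may be a real null, since effort findings in depression are mixed, and the reward and probability effects show that the task worked. Your sample also only gives 80% power for a fairly large difference, about d = 0.7.

I'd spend a day on three checks. First, hard trials usually take longer, so people reach different points in 20 minutes. Compare trial counts and rerun on the trials everyone reached, often the first 50. Second, compare hard-task completion rates, since slow tapping can affect choices. Third, plot each person's choices against reward, flagging anyone who nearly always picks one option, and remove timeouts that were assigned a choice automatically. Count always-hard and always-easy responders separately by group, since extra always-hard patients can hide a deficit in the rest. Only some samples have that imbalance, so check yours.

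Then fit one trial-level model in lme4: glmer(hard ~ group * reward * probability + trial + (1 + reward + probability | id), family = binomial), with continuous predictors standardised. If you found always-hard responders, also report it without them, keeping the full sample primary because exclusion selects on the outcome. Estimate the group difference at high reward and high probability, where a deficit is most plausible, and test anhedonia as a continuous predictor, adjusting for group. Label these as exploratory unless they were planned.

If it's still null, stop there. Bring your committee the original ANOVA, both groups' choice curves, and the three-point difference with its 95% confidence interval. Showing how large a deficit your data rule out is a perfectly good thesis result.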